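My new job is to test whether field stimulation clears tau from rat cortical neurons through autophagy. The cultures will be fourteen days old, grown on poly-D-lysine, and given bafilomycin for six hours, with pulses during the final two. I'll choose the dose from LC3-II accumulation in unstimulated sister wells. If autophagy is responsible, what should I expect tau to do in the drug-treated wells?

The easy prediction is that tau stays high. But that assumes that a blockade demonstrated in undisturbed cells survives the very intervention I am studying. An intervention can act on the experimental tools too, and if it weakens one, the supposedly disabled process may carry on unnoticed.

My sister wells will never experience the pulses, so they can't tell me whether this happens. Tau might fall with bafilomycin present even if autophagy does all the work, and I would discard the right explanation. In SH-SY5Y cells, electrical stimulation can wipe out most of the LC3-II accumulation that signals a bafilomycin block. Nobody knows why, and the evidence is slender, so for my neurons this is only a suspicion.

I can therefore expect protection of tau only if the block holds during stimulation, and I must check that directly. I'll run vehicle with sham, drug with sham, drug with pulses and vehicle with pulses, lysing them all the moment stimulation ends. Normalized LC3-II should rise with the drug under sham, and by a similar amount under stimulation. If the second rise is much smaller, I'll check viability and lysosomal acidity, and record tau loss as unexplained instead of independent of autophagy.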